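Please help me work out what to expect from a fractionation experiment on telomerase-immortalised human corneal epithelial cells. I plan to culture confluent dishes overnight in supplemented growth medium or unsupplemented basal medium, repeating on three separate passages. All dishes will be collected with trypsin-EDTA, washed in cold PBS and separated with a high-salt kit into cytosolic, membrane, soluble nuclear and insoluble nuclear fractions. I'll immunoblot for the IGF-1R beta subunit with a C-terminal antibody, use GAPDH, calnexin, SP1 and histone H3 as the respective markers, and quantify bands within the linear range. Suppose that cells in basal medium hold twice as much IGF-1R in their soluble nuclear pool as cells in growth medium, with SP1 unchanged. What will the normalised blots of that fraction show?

Trypsin can clip the extracellular parts of IGF-1R, including the short external portion of the beta subunit, so the harvest deserves a thought. However, it acts on the outside of intact cells and cannot reach receptor already in the nucleus. Your antibody also recognises the cytoplasmic tail, so any clipping would show mainly as weaker or smaller bands in the membrane fraction.

To distort your nuclear comparison, a few minutes of detachment would have to move a substantial amount of receptor into or out of the nucleus, and do so differently for the two media. That is unlikely, because both sets get the same brief treatment and the cold washes then largely stop trafficking. Trypsin collection is fine for this measurement.

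Your soluble nuclear blots should show a beta subunit band at about 95 kDa that is roughly twice as intense in basal medium as in growth medium. SP1 will be similar in the two lanes, and because you are working within the linear range, the IGF-1R/SP1 ratio will be about 2 when growth medium is set to 1. Expect some scatter around that value across the three passages.

With a clean separation, GAPDH and calnexin will be faint or absent in these lanes, and histone H3 will stay mostly in the insoluble fraction. The normalised result will be an approximately twofold increase in soluble nuclear IGF-1R after overnight culture in basal medium.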